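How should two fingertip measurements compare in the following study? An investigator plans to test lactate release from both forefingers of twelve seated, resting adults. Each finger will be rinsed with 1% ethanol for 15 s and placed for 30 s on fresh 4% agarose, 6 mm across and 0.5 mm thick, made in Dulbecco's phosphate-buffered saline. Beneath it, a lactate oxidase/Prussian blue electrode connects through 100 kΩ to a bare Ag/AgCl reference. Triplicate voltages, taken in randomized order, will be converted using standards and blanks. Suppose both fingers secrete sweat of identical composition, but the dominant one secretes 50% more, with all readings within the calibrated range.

If this study gave a wrong ratio despite good standards and blanks, the cause would have to be something that a finger brings and a standard does not.

One candidate is sweat chloride shifting the bare Ag/AgCl reference. The pad holds about 14 µl and already contains roughly 140 mM chloride. At a rough resting sweat rate of 0.1 to 1 µl per cm² per minute, its 0.28 cm² face collects 0.014 to 0.14 µl in 30 s, at most about 1% of its volume. With sweat chloride at a few tens of millimolar, the pad's concentration changes by less than 1%, moving the reference by roughly 0.2 mV or less. A shift of even 2.5 mV would require a 10% change, so the saline protects the measurement well.

A second candidate is old lactate left on the skin. An equal residue on both fingers would pull the ratio towards one, and if it matched the fresh secretion of the weaker finger, 1.5 would become 1.25. However, lactate is very soluble, and the rinse should remove most of the accessible deposit. Some compression is possible, but nothing suggests that it would dominate.

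A third is that lactate arrives gradually at the top of the gel and takes a couple of minutes to cross it, so an early reading may not match a uniformly loaded standard. This can affect absolute values considerably, but diffusion is linear, and with identical pads and timing the same fraction reaches the electrode from either finger.

The dominant finger should therefore give about 1.5 times the blank-corrected, calibrated lactate reading of the other. Identical sweat composition does not imply equal readings, because the pad dilutes a tiny sample into a nearly fixed volume and so reports the amount delivered. The higher value reflects greater lactate release, with no difference in sweat concentration.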